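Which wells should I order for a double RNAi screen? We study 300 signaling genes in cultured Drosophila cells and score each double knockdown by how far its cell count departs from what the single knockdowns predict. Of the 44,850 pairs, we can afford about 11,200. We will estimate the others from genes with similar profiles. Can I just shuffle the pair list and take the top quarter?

Best answer: At that coverage, I would draw 39 genes at random and pair each with every other gene. This takes 10,920 pairs. Spend the remainder on random pairs outside that panel, used only for validation.

Recognizing similar genes requires partners measured against both. Shuffling supplies about 300 × 0.25², or 19, whereas the panel supplies 39. That is probably why panels can impute better once half or more of a map is missing. Evidence is mixed, so first mask a comparable dense map both ways, if available, and compare predictions.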